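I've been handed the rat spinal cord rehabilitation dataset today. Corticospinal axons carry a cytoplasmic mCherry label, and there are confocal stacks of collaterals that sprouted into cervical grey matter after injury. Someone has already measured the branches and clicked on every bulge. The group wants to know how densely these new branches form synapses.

I'm really looking at axon volume. Bulges, however big, might lack synapses, and synapses might sit between bulges. I can't assume those errors balance. Calibrations disagree across labs and may not suit sprouting axons, so I need to check ours.

I'll request correlated electron microscopy to establish what fraction of clicked bulges are synaptic (p) and what fraction of all presynaptic sites got clicked (s). Bouton density is then bulges per length times p/s.

Failing that, I'll present raw varicosity density with a sensitivity range, spelling out my assumptions for both fractions.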